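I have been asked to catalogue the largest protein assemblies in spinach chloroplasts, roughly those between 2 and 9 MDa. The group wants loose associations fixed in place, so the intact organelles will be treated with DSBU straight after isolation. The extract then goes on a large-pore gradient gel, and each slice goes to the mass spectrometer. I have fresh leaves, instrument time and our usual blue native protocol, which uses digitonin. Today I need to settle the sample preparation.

The order of operations matters most here. I would normally protect fragile complexes with digitonin, but chloroplasts that have already reacted with DSBU largely resist it, and my assemblies would go out with the pellet. Perhaps the links tie the crowded thylakoids together, though that is unproven. Dodecyl maltoside is a poor fallback because it releases little above 2 MDa, and Triton X-100 helps only partly. I should extract with SDS and let the covalent links keep the subunits together.

First, I will adjust the chloroplasts to 0.3 µg chlorophyll per µL and cross-link with 1 mM DSBU, at 10% final DMSO, for two hours at room temperature.

Next, I will add an equal volume of 2% (w/v) SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA, giving 1% SDS. After 20 minutes at room temperature, I will spin for two minutes at 20,000 × g.

Each lane gets supernatant equivalent to 20 µg chlorophyll. SDS supplies the charge, so I will leave Coomassie out of the sample and replace it with 0.1% SDS in the cathode buffer. The voltage ramps from 0 to 100 V over 45 minutes, then to 460 V over 18 hours. An SDS lane without DSBU will show whether the high-mass signal depends on cross-linking.

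Support for this is limited and comes from Arabidopsis, so I will compare the detergents on spinach and titrate DSBU from 0.5 to 5 mM at fixed SDS. I will judge by summed iBAQ and cross-link counts per target slice, since faint SDS lanes can still give good MS signal.

My catalogue will list apparent masses, because native standards may not apply, and will make no claim about native structure or activity. I will check that known subunits cluster and support new partners with interprotein links, remembering that a missing link excludes nothing.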